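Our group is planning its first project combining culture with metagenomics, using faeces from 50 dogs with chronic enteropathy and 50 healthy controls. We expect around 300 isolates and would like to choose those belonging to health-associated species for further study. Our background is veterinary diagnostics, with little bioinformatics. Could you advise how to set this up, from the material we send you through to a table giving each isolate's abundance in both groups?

I would shotgun sequence all 100 faecal samples, sequence the isolates, and map the faecal reads against those genomes. This captures canine species that standard databases miss. I can't receive material, so you will need a sequencing provider, ideally with a bioinformatician involved before collection.

1. Match the groups for age, size and diet where possible. Record medication and faecal score, sample before treatment changes, and exclude recent antibiotic use, ideally within three months.

2. Split each fresh sample. Freeze several 200 mg aliquots at -80°C for DNA. Culture another portion anaerobically within hours, keeping a backup in reduced 15 to 20% glycerol.

3. Culture mainly from healthy dogs on prereduced media, such as YCFA and fastidious anaerobe blood agar, at 37°C for two to seven days. Use MALDI-TOF to limit duplicates, but keep unidentified colonies, which may be new species.

4. Send faecal aliquots and pure isolate pellets on dry ice, with a sample sheet. Request paired 150 base reads, about 20 million pairs per faecal sample and 50-fold isolate coverage. Include blanks and a mock community, and mix cases and controls across batches.

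5. Have isolates assembled with SPAdes, checked with CheckM2 (over 90% complete, under 5% contamination) and named with GTDB-Tk. Group them into species with dRep at 95% average nucleotide identity.

6. Remove dog reads, then run CoverM against one genome per species, adding public canine gut genomes to represent species you missed. MetaPhlAn is simpler if support is limited, but may miss novel species or report an isolate under a different label from its closest genome match. If you choose it, have simulated reads from each isolate profiled exactly like the faecal samples, and use those labels to look up abundances.

7. Compare groups with MaAsLin2, adjusting for diet, age and multiple testing.

8. Request one row per isolate, giving its species, prevalence and median abundance in each group, effect size and adjusted p value.

Isolates of one species will share the same figures, so choose among them by growth and absence of resistance and toxin genes. Pilot five dogs per group first to check that anaerobes survive your transport.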